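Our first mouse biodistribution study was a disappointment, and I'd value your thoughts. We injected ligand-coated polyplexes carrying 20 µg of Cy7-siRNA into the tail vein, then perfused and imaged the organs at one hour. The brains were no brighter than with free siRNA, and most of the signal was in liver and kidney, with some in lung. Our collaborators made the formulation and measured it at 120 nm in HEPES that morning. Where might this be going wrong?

My best bet is that the polyplexes are coming apart in blood. Intact 120 nm particles are too large for renal filtration, so kidney signal suggests released siRNA or its fragments. Size in HEPES says little about stability after injection.

I'd consider these causes in order:

1. Blood components may displace the siRNA. Incubate complexes in 50% mouse serum at 37°C for 5 to 60 minutes, then run a gel with and without heparin, beside free siRNA. Early release calls for crosslinking or a more hydrophobic polymer. Polyplexes can also disassemble at the glomerular membrane despite passing this test.
2. Aggregation and opsonisation would explain the lung and liver signal. Measure zeta potential and follow size in 150 mM salt. Strong positive charge or rapid growth calls for PEG shielding.
3. Adsorbed proteins may mask the ligand. Compare coated and uncoated uptake in brain endothelial cells in serum, and try a longer spacer if the advantage disappears.
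4. Imaging may miss real delivery, since even good carriers often put under 1% of the dose in brain. Stem-loop qPCR is more sensitive, and sections distinguish vessels from parenchyma.

Do the gel and salt test before using more mice. Then include ligand-free particles and blood samples at 5, 15 and 60 minutes. If clearance still takes only minutes, consider putting the ligand on a lipid nanoparticle or directly on stabilised siRNA.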